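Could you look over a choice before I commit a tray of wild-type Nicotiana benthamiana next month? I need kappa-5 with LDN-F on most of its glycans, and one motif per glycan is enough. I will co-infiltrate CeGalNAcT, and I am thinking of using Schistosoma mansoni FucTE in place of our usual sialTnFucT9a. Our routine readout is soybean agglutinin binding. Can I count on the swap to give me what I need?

Yes. For this host, carrier and GalNAc transferase, FucTE gives LDN-F on most glycans, typically as a single motif, and fucosylated terminal GlcNAc is undetectable.

Staying with sialTnFucT9a would give you limited LDN-F mixed with a substantial amount of that side product, for reasons that remain unsettled. Your routine readout would not warn you, since the agglutinin fails to bind both when fucose shields GalNAc and when the branch has no GalNAc. For the same reason, confirm your own FucTE construct structurally on its first run.

On infiltration day, bring each of the three Agrobacterium cultures to a final optical density of 0.1 to 0.5 in the mixture. Reserve some plants for kappa-5 and CeGalNAcT alone, as the control for all later measurements.

On day five or six, harvest the apoplast fluid. Test wells coated with 10 µg/mL protein using 5 µg/mL agglutinin, and follow with a 290-2E6 antibody blot for LDN-F. You are looking for less lectin binding than in the control, together with an antibody-positive carrier band.

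Then purify the kappa-5 and label its released glycans with anthranilic acid. Split the sample, and digest one portion with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase to help tell equal-mass structures apart. Analyze both portions by negative-ion MALDI-TOF. For glycans with core xylose and fucose, find LDN-F at m/z 1860, then inspect 1657, where fucosylated terminal GlcNAc would survive the digest.

Should both products be missing, check how much carrier you loaded and whether the transferases are active. Should a strong 1657 peak unexpectedly persist, describe that batch as a mixture. When LDN-F dominates and 1657 is absent, commit the tray to FucTE, monitor by lectin and blot, and repeat the spectra whenever you change construct, carrier or host.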